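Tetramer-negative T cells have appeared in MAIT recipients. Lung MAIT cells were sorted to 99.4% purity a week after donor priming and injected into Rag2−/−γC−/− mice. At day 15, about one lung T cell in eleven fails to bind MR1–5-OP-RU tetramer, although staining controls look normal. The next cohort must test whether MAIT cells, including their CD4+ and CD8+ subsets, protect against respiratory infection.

The likely cause is outgrowth of conventional T cells, which sorting alone rarely prevents. Treat the next cohort intraperitoneally with 0.1 mg of anti-CD4 and 0.1 mg of anti-CD8 on days 2 and 6 only. Allow two weeks from transfer before challenge.

Do not reject this fix because MAIT cells share the targets. The contaminants disappear, yet the graft ends up with nearly its normal frequency and mix of CD4+, CD8+ and double-negative cells. Small shifts have not been excluded, so verify absolute subset counts against untreated recipients.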